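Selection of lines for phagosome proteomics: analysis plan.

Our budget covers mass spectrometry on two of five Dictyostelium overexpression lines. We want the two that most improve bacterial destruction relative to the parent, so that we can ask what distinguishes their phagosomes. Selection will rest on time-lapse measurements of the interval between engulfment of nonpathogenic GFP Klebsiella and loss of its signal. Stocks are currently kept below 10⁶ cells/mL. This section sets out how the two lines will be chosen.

A useful shortlist requires a parent slow enough to be beaten. At stock density, the parent may need only 3–5 minutes per bacterium, so improved lines would bunch together and noise could decide where the budget goes.

We will therefore first harvest the parent alone at 0.7, 2, 3.5 and 5 × 10⁶/mL. The working density will be the lowest that extends median fluorescence survival to about 15–20 minutes while preserving movement and feeding. This also tests whether the slowdown, documented for only one strain pairing, holds here.

All lines will be seeded at working density / 2^(growth time / doubling time), using their own doubling times. Otherwise, slow growers could win merely by being sparser.

Each candidate will run beside the parent in eight independent experiments, with about 30 bacteria per line each time. Its score will be 100 × parent AUC / candidate AUC, where AUC is the area under the Kaplan–Meier curve over 0–75 minutes after engulfment, with unfinished tracks censored.

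Up to two lines scoring consistently above 100 will advance, highest first, provided controls stayed slow, harvest densities matched and uptake was similar. Proteomics cultures will use the same density, because the advantage may not hold in sparse cells.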